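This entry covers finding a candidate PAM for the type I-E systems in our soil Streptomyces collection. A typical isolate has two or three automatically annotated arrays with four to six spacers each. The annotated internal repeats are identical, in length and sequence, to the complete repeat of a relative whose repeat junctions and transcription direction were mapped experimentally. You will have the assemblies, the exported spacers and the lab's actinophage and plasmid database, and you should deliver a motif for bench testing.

Short arrays cause trouble when the finder truncates the repeat and leaves the missing bases on every spacer. The spacers then share a terminal block, which adds mismatches and can hide the PAM inside the apparent target. Here the annotated repeats already match an experimentally mapped repeat over its complete length, so no repeat bases are left over. Use the spacers as exported and run the standard search.

1. Orient each array to match the relative's transcribed repeat. Direction determines which flank you call 5′, and experimental evidence is more dependable than a software prediction.

2. Align any gaps between neighboring arrays and look for degenerate repeats with spacers beside them. With so few queries, each additional spacer is useful.

3. Search the distinct spacers against the phage and plasmid database, leaving out CRISPR arrays. A match to another array is flanked by repeats, which would produce a false motif.

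4. Extend every hit to the spacer's full length, and then apply the mismatch cutoff. Local alignments can omit poorly matching ends and make weak hits look perfect.

5. Extract about ten bases on both sides, reading the strand that matches the spacer. Mixing strands would split the signal between the flanks.

6. Collapse redundant targets. Otherwise, one heavily sequenced phage group can dominate the result.

7. Plot a logo for each flank, and count the independent spacers behind any motif. Accept a candidate when several support it and it lies directly against the protospacer's 5′ end, as expected for type I. If it appears opposite, check your strand handling in steps 1 and 5.

8. Record the motif as provisional and request an interference assay comparing targets with and without it. Sequence matches suggest what the system recognizes, but they do not demonstrate activity.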